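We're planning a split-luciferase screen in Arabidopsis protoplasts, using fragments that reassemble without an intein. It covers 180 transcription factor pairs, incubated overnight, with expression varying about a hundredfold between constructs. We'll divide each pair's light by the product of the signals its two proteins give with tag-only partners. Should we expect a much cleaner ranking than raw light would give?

You're removing the influence of abundance by means of a separate estimate of it. Whenever such an estimate responds more steeply than the measurement it corrects, the bias is reversed instead of removed. Splicing analysis on exon arrays has this trouble when one algorithm reports larger changes for whole genes than another does for their parts. Subtract one from the other, and parts of upregulated genes falsely appear to be left out.

Your tag-only product is the whole-gene estimate, and nonspecific light is what it is meant to cancel. In split-intein luciferase screens, that light can rise well short of proportionally, so division sinks well-expressed interactors, lifts poorly expressed non-interactors and hardly beats the raw ranking. I'd suspect the same in protoplasts, but with different cells and a different reporter, your slope is unknown.

To settle it, include around eighty pairings unlikely to bind, spread over your candidates' range of products, in the same experiment. Plot their log signal against log product and fit a line. If its slope is near one, division will do. If the line is straight but clearly shallower, score each candidate as its observed log signal minus the fitted value. Keep some negatives out of the fit, and confirm that their scores form a level band from low expression to high.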